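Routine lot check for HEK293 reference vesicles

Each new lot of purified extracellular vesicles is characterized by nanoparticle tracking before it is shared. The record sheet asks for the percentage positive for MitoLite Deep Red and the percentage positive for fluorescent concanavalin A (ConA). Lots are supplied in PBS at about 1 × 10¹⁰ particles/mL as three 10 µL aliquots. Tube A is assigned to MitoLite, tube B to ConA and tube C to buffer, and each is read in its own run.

ConA can largely eliminate MitoLite detection when both are added to the same vesicles together, which is why dual labeling starts with MitoLite alone. Here each dye has its own tube and run, so they never meet. Stain the tubes in parallel as usual.

1. Use individually titrated dyes and run dye-only blanks, because saturation and dye particles distort counts.
2. Add 1 µL of the assigned working solution or buffer to each tube, so that all volumes agree.
3. Incubate at room temperature in the dark for the same period with every lot, so that records remain comparable.
4. Dilute each tube to 1 mL with PBS and measure scatter and the relevant fluorescence. Flush between runs to prevent carryover.
5. Divide fluorescent concentration by scatter concentration from the same tube and multiply by 100. These are already single-stain values, so they need no check for interference between dyes.
6. Compare sizes and counts with tube C, since staining can cause aggregation.
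7. Enter the two percentages independently, because separate tubes cannot show which particles carry both labels.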